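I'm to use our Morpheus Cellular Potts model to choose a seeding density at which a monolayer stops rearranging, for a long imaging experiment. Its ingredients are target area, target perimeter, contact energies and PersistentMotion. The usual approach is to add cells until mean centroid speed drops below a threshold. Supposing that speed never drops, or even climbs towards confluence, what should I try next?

Arrest depends on bodies blocking one another, and I would be asking for it from bodies that have no obligation to stay whole. Something that can be pushed past a barrier piecemeal needn't stop when the gaps close.

My cells are collections of labelled pixels, and none of those four ingredients guarantees that a collection stays joined. Propulsion could carry fragments through neighbours while the centroids trace believable paths. That would be the probable source of a climbing curve, and I might recommend far too many cells, or report that the layer can never settle. Stiffening the perimeter would still guarantee nothing.

So before tuning anything, I'll check whether the cells are intact, because a speed-up with density can reverse once they have to be. I'll watch the densest run with one colour per cell, and count each cell's connected pieces at every density, joining those that meet across periodic edges. Speed rising without persistence would make me more suspicious still. Then I'll repeat the full series, adding only ConnectivityConstraint. It rejects moves, so I'll check that lone cells still crawl realistically and recalibrate if they don't. Any seeding density I recommend will come from the constrained curve.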